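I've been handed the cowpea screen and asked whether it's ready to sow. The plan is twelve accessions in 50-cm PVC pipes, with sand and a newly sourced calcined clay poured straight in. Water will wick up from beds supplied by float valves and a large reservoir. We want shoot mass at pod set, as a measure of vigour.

Drying out over weekends is the obvious fear, but the valves and reservoir cover that.

What bothers me is that we're treating the container and filling as neutral because they deliver water. Materials can do their physical job and still harm what lives in them, and the harm then gets recorded as a property of the organism.

Soybean in this kind of column has grown stunted and shallow-rooted against bare PVC, for reasons unknown. For cowpea that's only a suspicion, but if it holds, I'd underestimate vigour and might discard good accessions.

So it isn't ready. I'll fit open-bottomed polyethylene sleeves throughout, even though we don't want the roots. Before anyone omits them, we should compare shoot mass and rooting depth in replicated lined and unlined pipes, where smaller, shallower plants in the bare ones would confirm the problem. I'll also take cowpea to maturity in the new clay first, watching for necrotic spots and early death, which moisture readings can't predict.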